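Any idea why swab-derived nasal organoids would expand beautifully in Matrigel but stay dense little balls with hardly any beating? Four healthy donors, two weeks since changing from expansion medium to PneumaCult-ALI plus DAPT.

They probably lack room for cilia, which face inward, because nasal organoids often stay solid during expansion. Give fresh wells four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. Once lumens enlarge, switch to PneumaCult-ALI plus 10 µM DAPT and expect beating 6 to 10 days later. This doesn't help in every lab, so compare the fraction beating against a direct switch.

Also wash out expansion medium thoroughly, since residual Noggin and A83-01 favour the basal state, and replate crowded cultures sparsely in small domes. In existing wells, compare fresh DAPT with and without 10 ng/mL BMP4, feeding every two days until day 28, though time alone may not rescue solid organoids.

Stain a well now for KRT5, FOXJ1 and acetylated tubulin. KRT5 alone means stalled differentiation, FOXJ1 means they have committed, and cilia mean they lack room to beat. If nothing improves, four weeks at air-liquid interface on Transwells is the dependable route.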